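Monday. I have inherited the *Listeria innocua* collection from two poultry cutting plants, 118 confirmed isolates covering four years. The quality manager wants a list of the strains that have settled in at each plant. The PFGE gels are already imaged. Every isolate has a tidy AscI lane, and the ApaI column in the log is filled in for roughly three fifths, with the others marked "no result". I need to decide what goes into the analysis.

Above all, I must let in every isolate with an acceptable AscI lane. It would be tempting to use only complete rows, but whole *L. innocua* clones can be untypeable with ApaI. Those empty cells might belong to the oldest residents, and I would be deleting the answer. I will group indistinguishable AscI patterns across all 118, using Dice, UPGMA and a position tolerance of 1.5%.

Next I need to learn what "no result" means. Anything never digested stays "not tested" until I run it. Real failures get a single repeat from a new plug, next to an isolate I know ApaI cuts. The XbaI ladder tells me nothing about that enzyme. If my control fails, I fix the run, and if neither enzyme works on a sample, I suspect my plug.

With a good control and a good AscI digest of the same plug, a second failure is my result. I will write "ApaI non-typeable", make it part of the pulsotype alongside the AscI pattern, and spend no more enzyme on it. Methylation could explain it, though that is untested. Where an AscI group contains both typeable and non-typeable members, I will note them as possibly related. I should also count the records after any combined analysis, in case the software discards some silently.

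Two isolates failing alike need not be one strain. I will send representatives from both plants and different years for genome sequencing. MLST would lend support if money is short, but it can be coarser than AscI.

I am setting my definition now: persistent means recurring in one plant over six months or longer. Single-enzyme calls get an asterisk, and the manager should hear that incoming birds could keep reintroducing a strain.

The evidence on how common this is remains narrow, so I need my own table of failures by type and run. Following a type across runs suggests biology, while following a run suggests technique. Finally, I will make an AscI-only persistence list and explain anything on it that my final list lacks.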